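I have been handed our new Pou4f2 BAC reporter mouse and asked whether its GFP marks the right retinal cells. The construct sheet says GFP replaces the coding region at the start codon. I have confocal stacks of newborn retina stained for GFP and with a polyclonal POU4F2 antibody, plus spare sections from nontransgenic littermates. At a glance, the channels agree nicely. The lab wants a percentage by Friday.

Before counting, I need to know what that antibody sees. If cloning left some POU4F2 in frame with GFP, even wrongly labeled cells could stain. POU4F2 is nuclear, so I'll compare single planes with littermate sections, looking for cytoplasmic staining that traces GFP. I'll also sequence the genomic junction from the 5′ untranslated region into GFP and compare its translation with the immunogen. Any fusion gets expressed in cultured cells and stained. If it reacts, I'll drop the overlap and use RBPMS as an independent marker, comparing its co-labeling with GFP in transgenics and POU4F2 in littermates.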